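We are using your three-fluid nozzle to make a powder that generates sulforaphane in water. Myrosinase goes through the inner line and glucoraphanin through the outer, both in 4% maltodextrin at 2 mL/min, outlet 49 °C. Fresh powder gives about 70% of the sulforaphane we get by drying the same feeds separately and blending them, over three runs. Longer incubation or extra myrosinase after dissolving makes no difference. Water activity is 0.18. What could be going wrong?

Most likely, feeding myrosinase inside lets glucoraphanin react during spraying, and the resulting sulforaphane evaporates or degrades. The small substrate probably diffuses into the core, where enzyme stays wet and active longest. Extra enzyme not helping points to missing substrate, and storage reaction is unlikely in fresh powder that dry.

1. Swap the lines, putting glucoraphanin inside and myrosinase outside, where the droplet dries first. The benefit isn't certain for myrosinase, so change nothing else and compare with your blend.
2. Extract the powders in hot 70% methanol to block myrosinase, and measure glucoraphanin and glucose. Less glucoraphanin with extra glucose above the maltodextrin background confirms premature reaction.
3. If that persists, chill the feeds, raise maltodextrin to 15 to 20% and atomise more finely so droplets solidify sooner. Reduce the myrosinase, and add any ascorbate dry afterwards.
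4. If glucoraphanin is low without extra glucose, check each pump's delivery by weighing the feed bottles.

If a couple of runs don't close the gap, dry separately and blend, which you know works.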